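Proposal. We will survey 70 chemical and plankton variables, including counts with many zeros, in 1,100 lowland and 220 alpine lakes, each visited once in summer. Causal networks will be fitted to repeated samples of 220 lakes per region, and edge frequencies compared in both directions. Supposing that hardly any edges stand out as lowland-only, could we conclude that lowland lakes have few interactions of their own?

Review. This would be a negative claim drawn from a deliberately reduced sample. Evening up sample sizes curbs the larger group's advantage in detection, but also makes its distinctive features harder to see.

Each lowland fit uses a fifth of the available lakes, so a short list could simply reflect low power. For sparse linear Gaussian networks, matching generally loses more than it gains in this direction. With your counts, I can only suspect the same.

Test both schemes on simulated networks with planted differences, your sample sizes and similarly frequent zeros, scoring AUROC and precision-recall area. Unless that points elsewhere, seek lowland-only edges by bootstrapping both regions at full size and taking lowland minus alpine frequency. Use 220-lake lowland subsamples, without replacement, only when seeking alpine-only edges, subtracting their frequencies from those of the alpine bootstrap.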